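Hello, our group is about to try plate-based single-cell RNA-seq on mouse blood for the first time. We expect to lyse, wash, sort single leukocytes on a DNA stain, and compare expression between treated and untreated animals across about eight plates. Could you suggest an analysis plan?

First, give each well a globin score by averaging log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and note globin's share of counts. These transcripts can outlast your cleanup in a sizeable minority of wells, so discarding positives may be expensive and ignoring them may skew results. If they are scarce or faint, use normal quality control. If they are widespread and abundant, keep the wells and test treatment with and without the score as a covariate, since its usefulness isn't settled. Pursue the hits that also hold in globin-free wells.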